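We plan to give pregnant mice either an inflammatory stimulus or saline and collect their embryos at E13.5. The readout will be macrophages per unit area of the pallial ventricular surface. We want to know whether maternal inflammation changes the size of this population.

The measured treatment ratio equals the true ratio multiplied by the ratio of cell retention in the two groups. Cryosections on slides markedly undercount these macrophages, and that error cancels only if both groups lose the same fraction, which inflammation might change. So retention should be made as high as possible. Fix whole embryos overnight, cut 500 µm vibratome slices in 1% agarose, and re-embed them in 1% agarose before immunostaining. In ordinary E13.5 pallium, this combination approximately preserves living density and position. Use it for both treatment arms, processed side by side.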